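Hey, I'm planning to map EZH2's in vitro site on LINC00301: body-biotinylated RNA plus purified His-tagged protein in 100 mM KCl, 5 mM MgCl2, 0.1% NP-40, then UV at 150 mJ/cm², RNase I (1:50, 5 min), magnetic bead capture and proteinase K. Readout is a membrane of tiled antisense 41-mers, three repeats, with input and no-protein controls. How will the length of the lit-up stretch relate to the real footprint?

UV joins RNA to protein at points of direct contact, and RNase I then trims away whatever it can reach. Capturing the His-tagged protein and digesting it releases biotinylated fragments containing the contact site plus any flanks that escaped trimming. Each fragment can light up any 41-mer with which it forms a stable duplex, and that takes only partial overlap, roughly 15 to 20 nucleotides depending on GC content and wash stringency.

Could some fragments be held by the tag or by incidental contact with protein? Your no-protein control covers sticking to the beads, though not that. However, a His tag offers very little surface beside EZH2, there are no lysate proteins present, and crosslinking needs close contact. Incidental capture should mostly give weak, scattered background, which is unlikely to form a strong run of adjacent spots enriched over input in three repeats. I wouldn't expect it to set the length of your signal.

The lit-up stretch will therefore be longer than the real footprint and should contain it. Incomplete trimming widens it first, and then the outermost positive probes each overhang the fragment by up to roughly 20 to 25 nucleotides. As an illustration, a 20-nucleotide footprint surviving in a 40-nucleotide fragment could light probes spanning about 80 to 90 nucleotides with dense tiling. With end-to-end tiles, you would see one or two spots, covering 41 or 82 nucleotides.

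Normalise each spot to input, since probe efficiency and biotin content vary along the sequence, and report the stretch as the region containing the site. If your probes overlap, the sequence shared by the strongest spots is your best estimate of the core. Exact boundaries would need deletions or nucleotide-resolution footprinting within that window.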